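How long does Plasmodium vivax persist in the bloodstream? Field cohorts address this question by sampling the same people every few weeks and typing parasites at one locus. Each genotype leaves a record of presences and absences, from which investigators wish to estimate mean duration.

Read the duration from a relapse model as a probable lower bound. Because relapses can share a genotype, such models tend to divide long infections into short ones, understating both duration and time to relapse. The true mean may far exceed the upper credible limit. This tendency is established for only one model family, so test yours: simulate your design with durations several times the estimate, then refit using identical priors. Any duration returning an estimate like yours remains possible. Drop the lower-bound wording only if long durations are recovered.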